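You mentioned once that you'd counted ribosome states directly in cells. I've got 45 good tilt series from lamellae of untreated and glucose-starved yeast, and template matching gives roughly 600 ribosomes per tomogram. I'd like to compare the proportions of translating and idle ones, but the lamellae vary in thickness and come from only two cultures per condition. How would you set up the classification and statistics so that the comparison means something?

I haven't counted ribosomes myself, but I'd classify both conditions together and treat cultures as the replicates.

- Clean the roughly 27,000 picks, refine a consensus, then classify with masks over the tRNA and factor sites. Define idle as 80S lacking P-site tRNA, and count free 60S and unassigned particles separately.
- Repeat with different seeds and class numbers to check that proportions hold.
- Plot each tomogram's idle fraction against thickness, since weak tRNA density can mimic idle ribosomes. Compare conditions over a shared thickness range.
- Fit a beta-binomial model with condition and thickness as predictors, and lamella nested within culture as random effects.

Two cultures per condition make p-values fragile, so show all four values and the effect size. A third culture would help more than extra tomograms.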